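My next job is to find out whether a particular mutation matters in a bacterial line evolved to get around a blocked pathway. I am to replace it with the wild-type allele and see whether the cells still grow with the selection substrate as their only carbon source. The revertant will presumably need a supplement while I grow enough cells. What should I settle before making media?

Above all, I should keep the assay substrate out of the precultures. I'll pair the rescuing supplement with another carbon source that enters on the same side of the block as the assay substrate. Simply supplementing the assay medium is tempting, but it can yield revertant cultures that grow with fresh mutations in the restored gene, and I would then dismiss a mutation that matters. Suppressors probably multiply during that preculture. Washing alone won't protect me.

The swap is established for serA in one glycerol-evolved E. coli Δeno background, where xylose plus succinate keeps revertants flat on glycerol for five days or more. For my line it is the best bet, so I'll check it first. I'll divide revertant and parent colonies between the two preculture media and spread known numbers of washed cells on the assay substrate alone and on permissive plates. I'll take the substitute if early revertant colonies disappear, the revertants stay alive and the parent still grows well.

Then I can run the assay.

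1. I'll start about eight precultures from separate verified colonies, with the evolved parent in the same medium.
2. I'll wash three times in carbon-free minimal medium, spinning at 6,000 × g for three minutes.
3. I'll inoculate the assay medium at OD600 0.01 and add supplemented wells to show viability.
4. I'll read for at least five days and draw every curve, since a mean would hide escapes.
5. I'll sequence the restored gene end to end from any revertant that grows.

Should escapes continue, I'll first try restreaking to single colonies without the substrate, with few passages, and look for it in my maintenance and freezer media.

Scattered growth will point to suppressors, and uniform growth without new mutations to dispensability. I'll report the mutation as needed when the parent grows and living revertants stay flat.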